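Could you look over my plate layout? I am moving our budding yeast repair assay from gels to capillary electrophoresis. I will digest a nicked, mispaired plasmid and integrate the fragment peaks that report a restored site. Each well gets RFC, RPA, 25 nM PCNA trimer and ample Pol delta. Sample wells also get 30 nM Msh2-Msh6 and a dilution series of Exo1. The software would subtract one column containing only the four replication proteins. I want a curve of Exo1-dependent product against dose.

Your peaks can arise from nuclease-assisted repair or from Pol delta simply displacing the nicked strand as it copies through the site. Msh2-Msh6 in slight excess over PCNA, as in your sample wells, nearly shuts down the second route, and Exo1 brings product back. Your blank column would therefore be too high, pulling the curve down and possibly making low doses negative.

Before filling the plate, run three sets of wells without Exo1. Give the first only the replication proteins, add 30 nM Msh2-Msh6 to the second, and give the third that Msh2-Msh6 with PCNA raised to about 200 nM. Peaks that form, disappear and come back confirm suppression. Msh2-Msh6 could be monopolizing the clamp, but you are measuring the background directly, so your choice of blank is the same whether or not that is right.

Inspect migration before setting integration windows, because a flap slows the fragment carrying it. Export total cut DNA and mature product separately.

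If you get that pattern, start with the zero-Exo1 wells containing 30 nM Msh2-Msh6 and 25 nM PCNA as the software's blank.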